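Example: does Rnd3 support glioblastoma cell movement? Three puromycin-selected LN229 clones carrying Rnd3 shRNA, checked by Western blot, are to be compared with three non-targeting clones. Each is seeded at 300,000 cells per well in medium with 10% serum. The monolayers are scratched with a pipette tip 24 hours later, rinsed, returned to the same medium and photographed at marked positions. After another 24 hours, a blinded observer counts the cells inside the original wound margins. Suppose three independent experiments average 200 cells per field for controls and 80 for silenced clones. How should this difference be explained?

Your count includes both cells that entered the wound and daughters born there, so it is fair to ask whether Rnd3 silencing simply slowed multiplication. Rnd3 can influence the cell cycle, and 10% serum allows division throughout the assay.

The size of the difference argues against that as the main explanation. LN229 cells double roughly every 24 to 30 hours, so division could at most about double the control count. Even that assumes that cells enter the wound immediately, while the silenced cells do not divide at all. You see a 2.5-fold difference, and your silenced clones grew well enough to be selected and expanded. As a rough illustration, lengthening the doubling time from 24 to 36 hours would produce only a 1.26-fold difference, leaving about twofold to explain. Slower growth before scratching could also thin the wound edge a little, but with equal seeding just a day earlier and intact monolayers in both groups, that is unlikely to supply the remainder.

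A peculiarity of one clone is also unlikely to account for a difference shared by three clones on each side. If all three carry the same hairpin, an off-target effect remains possible, although nothing here points to one. A second hairpin or an shRNA-resistant rescue would settle that attribution.

The best explanation is that silencing Rnd3 reduces movement into the wound, supporting a role for Rnd3 in LN229 migration. This fits its known function in restraining RhoA/ROCK-driven contractility. Reduced proliferation may contribute a minority of the gap, so report 60% fewer cells in the wound without equating that to a 60% fall in speed. A parallel growth count or time-lapse tracking would refine the size of the effect.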